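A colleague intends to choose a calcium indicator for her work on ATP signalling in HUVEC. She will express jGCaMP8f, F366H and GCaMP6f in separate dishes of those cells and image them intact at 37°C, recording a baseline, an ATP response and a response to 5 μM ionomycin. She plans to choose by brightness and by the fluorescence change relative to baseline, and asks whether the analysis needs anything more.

The plan is sound. Comparisons of these sensors can mislead when purified proteins are shortlisted for imaging in magnesium-free buffer. Magnesium brightens calcium-free jGCaMP8f and narrows its range much more than that of F366H, so leaving it out understates the gap between the purified proteins.

Her measurements, however, will come from intact cells of the very type she means to study. Their own magnesium is already present, and whatever it does to each sensor is part of the response she records. There is nothing to add or correct for.

She should keep acquisition settings and stimulation consistent, subtract background, and calculate (peak − baseline)/baseline for each cell. Some cells may not respond to ionomycin, and ATP deserves the most weight because it is the stimulus she cares about. The comparison will not reveal why the sensors differ, but her choice does not require that. She should run it as written and take the indicator that gives the clearest ATP response at a workable brightness.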